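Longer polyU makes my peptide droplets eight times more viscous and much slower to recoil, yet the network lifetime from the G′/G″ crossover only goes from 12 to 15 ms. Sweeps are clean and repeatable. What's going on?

Most likely both results are right, and the crossover is tracking a fast mode, probably local chain motion. It equals the network lifetime only for a single Maxwell mode. With two, it lies nearer the fast time once the fast mode's viscosity exceeds roughly a quarter of the slow mode's, even in clean sweeps. Longer RNA, held by more contacts, can take far longer to move, raising viscosity and slowing recoil while barely shifting the crossover.

I'd check these in order:

1. Compare the moduli at the crossover. For a single mode, viscosity is modulus times relaxation time, so the modulus would have to rise about 6.4-fold. If it hasn't, you need additional modes. If it has, the network may simply be stiffer, but check the fit too.
2. Inspect the low-frequency data. A shoulder in G′, or log slopes shallower than two for G′ and one for G″, points to slow modes. Fit both moduli together to two Maxwell modes, check that this beats one, and compare the slower times. The two viscosities should sum to your measured value.
3. Consider what is recoiling. Whole-droplet rounding scales with viscosity times radius over surface tension, so it would slow even with an unchanged network lifetime. A recoil time proportional to radius gives this away.

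If the slow time is poorly constrained, extend the sweep a decade or two lower, or run creep and recovery on an embedded bead if drift interferes, allowing for the trap's stiffness. Report 12 and 15 ms as crossover times, and the slower fitted time, with its uncertainty, as the network lifetime. A very broad spectrum may have no single lifetime.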